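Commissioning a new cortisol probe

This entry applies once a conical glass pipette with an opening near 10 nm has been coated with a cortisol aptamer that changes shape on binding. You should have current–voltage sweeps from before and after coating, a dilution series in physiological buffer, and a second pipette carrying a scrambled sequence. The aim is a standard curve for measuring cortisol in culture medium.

Build the curve at the polarity that passes less current. Switching changes the DNA layer's charge density and probably its ion permeability too. These effects reinforce each other on the low-current branch and largely offset each other on the high-current branch.

1. Locate the low branch, because wiring conventions differ. With the inner electrode referenced to the bath, it is normally positive. A successful coating gives r = log10(|I(+V)|/|I(−V)|) near −0.5.
2. Test the tethered aptamer on a quartz crystal microbalance, because target charge does not predict its motion. A frequency rise suggests contraction, which lowers the low-branch current. Expansion raises that current.
3. Sweep every standard and calculate I/I(blank) − 1 near +0.5 V. Include very dilute standards, since saturation can occur well below the solution dissociation constant.
4. Confirm that the scrambled probe stays flat, to exclude nonspecific responses. Never discard a probe solely for a flat high branch.
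5. Compare both polarities before adopting the curve. The supporting evidence covers only two aptamers and one pipette design, and cancellation may be incomplete.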